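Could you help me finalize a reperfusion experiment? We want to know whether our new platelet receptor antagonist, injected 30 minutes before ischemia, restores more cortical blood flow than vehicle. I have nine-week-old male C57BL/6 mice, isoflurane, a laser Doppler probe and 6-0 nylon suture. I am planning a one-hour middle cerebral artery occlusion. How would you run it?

The most useful change is to coat your suture with collagen. Plain nylon lets vehicle mice return to roughly 85% of their initial flow, so your antagonist could work and still appear ineffective. Coating leaves them at about a third.

1. Blunt the nylon with heat, dip it repeatedly in Chronolog collagen suspension at 1 mg/ml, and let it air-dry. Aim for about 5 µg per filament by weight.

2. Arrange care for a more severe stroke, since infarct volume will approximately double.

3. Dose as planned, take a baseline, and require flow below 20% during occlusion.

4. Remove the filament at 60 minutes, record for 60 more, and compare the groups.

Pretreatment can reduce this deficit, as it does with cathepsin G inhibition, but that doesn't predict your antagonist's performance. The low flow probably reflects persistent clots, although injury from a rougher tip could also explain it. To claim an antithrombotic action, you need to see thrombi in controls and fewer after treatment, so collect the brains and examine both groups.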